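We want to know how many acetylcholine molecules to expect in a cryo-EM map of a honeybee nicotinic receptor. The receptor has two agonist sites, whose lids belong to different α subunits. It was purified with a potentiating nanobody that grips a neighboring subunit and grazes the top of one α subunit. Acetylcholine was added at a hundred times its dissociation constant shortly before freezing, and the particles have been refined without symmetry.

The nanobody reached the receptor while its pockets were empty. The familiar occupancy, θeq = L/(L + Kd), gives about 99% at this agonist concentration L, but it assumes equilibrium.

Suppose instead that agonist enters only while the lid is open, a fraction p of the time. With entry constant kon and effective exit rate koff,

dθ/dt = p·kon·L(1 − θ) − koff·θ.

Starting from an empty site,

θ(t) = θeq[1 − exp(−kt)], where k = p·kon·L + koff.

A potentiator favors the closed lid, apparently even by tilting a subunit from afar. That can shrink both p and koff. If kt is much less than one at freezing, then θ ≈ p·kon·L·t, which is near zero however favorable the equilibrium.

Apply this separately to each site. The untouched α subunit should fill, while the grazed one may be closed but empty, giving one acetylcholine. Adding agonist first starts both sites full.

The evidence is thin and the entry rates are unmeasured, so freeze both orders. In each map, contour on the untouched site's ligand and inspect the other site, checking that its side chains are equally clear. A vacancy only with nanobody first supports exclusion.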